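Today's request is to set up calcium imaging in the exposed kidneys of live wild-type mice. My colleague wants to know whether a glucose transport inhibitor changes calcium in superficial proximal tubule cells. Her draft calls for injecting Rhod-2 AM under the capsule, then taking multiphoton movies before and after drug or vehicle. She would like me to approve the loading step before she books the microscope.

Rhod-2 AM given beneath the capsule loads proximal tubules while leaving collecting ducts almost dark, even with sulfinpyrazone. If she were studying ducts, I would ask for tubular or interstitial micropuncture and warn her about their spontaneous, roughly threefold peaks.

Her cells are proximal, though, and those are the ones this route reaches. Puncturing tubules would add difficulty for no clear gain. I'll approve the subcapsular injection as drafted. She can allow time for de-esterification, confirm cytoplasmic labelling as usual, and compare background-subtracted F/F₀ between drug and vehicle mice.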